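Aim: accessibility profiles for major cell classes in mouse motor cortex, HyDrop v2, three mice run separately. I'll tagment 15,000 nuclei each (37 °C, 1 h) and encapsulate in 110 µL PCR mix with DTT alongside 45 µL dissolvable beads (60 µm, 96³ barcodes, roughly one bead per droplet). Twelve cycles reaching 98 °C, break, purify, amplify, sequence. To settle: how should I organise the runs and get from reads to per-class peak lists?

Suppose we finish with good library traces and TSS enrichment, but wrong peak lists. Working backwards, those checks cannot tell us whether one barcode meant one nucleus. Could we have overloaded? A 60 µm bead occupies about 110 pL, so 45 µL of packed beads gives roughly 300,000 droplets. With 15,000 nuclei, only about 2–3% of occupied droplets hold multiple nuclei, too few to blur major classes.

Could droplets merge at 98 °C, or receive two beads? Dissolved beads release their primers, so one nucleus could acquire several barcodes. Occasional events mostly inflate cell counts. Mixing classes would take extensive coalescence, which is unlikely if the emulsion remains uniform after cycling.

We can therefore proceed with one separately indexed run per mouse, using the same bead lot, retaining the initial 72 °C gap fill, and pooling libraries for sequencing. We correct barcodes against the whitelist, align, deduplicate per barcode and make Tn5-shifted fragment files. Within each run, we merge barcodes sharing excess fragment ends, filter on fragment count and TSS enrichment, and remove doublets. We then cluster jointly, annotate by marker accessibility, and call MACS2 peaks on each class's pooled fragments, keeping non-blacklisted peaks supported in at least two mice. Rare classes will give shorter lists.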